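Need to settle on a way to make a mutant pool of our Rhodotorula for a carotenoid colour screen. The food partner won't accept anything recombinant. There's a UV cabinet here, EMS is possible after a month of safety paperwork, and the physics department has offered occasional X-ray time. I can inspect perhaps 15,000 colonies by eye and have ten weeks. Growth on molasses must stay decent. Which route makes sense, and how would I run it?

Use UV, which is non-recombinant and available now. EMS is a fallback if you start the paperwork today, while occasional X-ray access would slow you down.

1. In week one, run a 254 nm kill curve on 10⁶ cells/ml in shallow, stirred saline, lid off. Try 0 to 8 minutes, since Rhodotorula can be tolerant.
2. Treat at 10 to 20% survival to limit secondary damage, then keep cells dark overnight to prevent photoreactivation.
3. Plate for 200 survivors per plate, screening about 7,500 colonies after five to seven days under uniform lighting.
4. Restreak the best 30 twice, then compare growth and extracted carotenoid per litre against the parent in molasses.
5. Freeze the winners and repeat with the best, reserving the final two weeks for stability and replicated molasses cultures.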